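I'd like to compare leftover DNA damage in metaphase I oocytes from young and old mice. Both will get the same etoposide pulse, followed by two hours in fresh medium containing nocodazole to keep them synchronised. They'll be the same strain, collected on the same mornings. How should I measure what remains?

Your holding step can reshape the structure you'll be probing, and sites that get buried read as sites that have gone. Some tagged proteins slip through purification columns although present, possibly because their tags are hidden.

With TUNEL, the hidden items would be DNA ends. Damaged bivalents recovering without microtubules become disorganised, and signal can fall despite persistent damage, probably because the enzyme can't get in. Whether age alters this is unknown, so either group could look falsely well repaired.

Use comet assays, with undamaged, freshly damaged and recovered oocytes at each age, and compare the fractions of induced damage remaining. Score bivalent shape on companion spreads after recovery, since drug-only and immediate controls can miss the change. Regard any TUNEL decline that comets don't confirm as probable under-detection.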